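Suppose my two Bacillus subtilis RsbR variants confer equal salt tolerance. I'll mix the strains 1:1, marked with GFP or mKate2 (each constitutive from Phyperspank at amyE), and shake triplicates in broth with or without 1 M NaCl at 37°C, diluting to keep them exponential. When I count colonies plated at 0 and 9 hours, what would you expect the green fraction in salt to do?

With equal salt tolerance, the ratio can only move if something else distinguishes the strains, so I first wonder about the labels. Phyperspank is strong, and GFP and mKate2 needn't cost exactly the same to make. However, they are similarly sized proteins expressed from the same promoter at the same single-copy locus, so most of their burden should cancel.

How much difference would matter? In 1 M NaCl, allowing for a lag and slower growth, I'd estimate roughly six to ten doublings in nine hours. A 1% advantage per generation would take a 50% share to only about 52%. Reaching 60% would need around 4 to 7% per generation, much more than I'd expect between these tags.

I also consider chaining, since a chain of Bacillus cells gives one colony. That lowers counts, but it only alters the green fraction if the strains chain differently, and nothing here suggests they would.

So I expect the green fraction in salt to stay near its measured starting value, about 50%, as it should in plain broth. With a few hundred colonies per sample, counting noise will give scatter of around three percentage points, probably more than any label effect.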